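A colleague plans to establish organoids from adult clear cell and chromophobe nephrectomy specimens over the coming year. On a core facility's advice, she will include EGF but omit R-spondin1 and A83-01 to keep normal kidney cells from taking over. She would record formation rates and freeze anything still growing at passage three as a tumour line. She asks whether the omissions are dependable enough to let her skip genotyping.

No, she still needs to genotype, although the medium is the right choice. Both subtypes form organoids without R-spondin1 and A83-01, and nearly all lines need the EGF she is keeping. She can expect lines from roughly three donors in four, largely preserving their tumours' mutations and copy number changes, at lower reagent cost. Leaving out either supplement also reduces the growth of normal kidney organoids cultured on their own. What has not been shown is that this stops normal cells taking over a mixed culture.

She should request tumour-rich tissue and save some for DNA. For each case she needs an alteration confirmed in that tissue, such as a VHL mutation in a clear cell tumour or a chromosome loss in a chromophobe one. Before freezing, she should compare its level in the organoids with the original. Similar levels support tumour identity without proving purity, because the specimen itself includes other cells.

Cultures that keep the alteration should be banked. Where it recedes, she should suspect overgrowth and first try purer tissue or picking and genotyping single organoids.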